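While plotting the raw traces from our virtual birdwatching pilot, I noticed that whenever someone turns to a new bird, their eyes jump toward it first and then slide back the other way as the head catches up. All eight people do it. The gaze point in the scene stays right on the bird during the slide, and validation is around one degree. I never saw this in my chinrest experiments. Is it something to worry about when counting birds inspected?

No, that's normal eye and head coordination. The eyes reach the bird first with a saccade, then the vestibulo-ocular reflex rotates them back as the head catches up, holding gaze on the target. Your chinrest prevented the head movement, so you never saw it.

The jump and slide together are one look. To count it that way:

1. Use gaze in the scene, which combines eye and head movement. A fixation detector run on eye-in-head angles may discard the slide or split the look in two.
2. Give each bird a region extending about 1 to 1.5 degrees beyond its outline to allow for tracking error, and move it with the bird.
3. Count an inspection once gaze has stayed there for a minimum time. Around 150 to 200 ms is a reasonable start, timed from when gaze first lands and including the slide.
4. Merge visits to the same bird separated only by a blink or a brief dropout, and keep distinct birds and revisits as separate counts.

Before running the full set, replay a few trials with large head turns and check that the automatic count matches your own.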